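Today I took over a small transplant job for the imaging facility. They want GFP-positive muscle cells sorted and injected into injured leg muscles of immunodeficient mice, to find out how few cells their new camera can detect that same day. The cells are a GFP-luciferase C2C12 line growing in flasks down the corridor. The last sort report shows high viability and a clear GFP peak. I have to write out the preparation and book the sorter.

Sorting muscle cells for injection makes me think about where they have just come from. Stem cells freshly digested out of adult muscle activate p38 and JNK during their release, and they survive and engraft less well for it. For those I would keep digestion brief and have both inhibitors present from harvest.

C2C12 cells are an established, proliferating myoblast line. This job involves no muscle to digest and no resting stem cells to be jolted into activation, so the standard preparation is appropriate.

I will take the flasks while they are still subconfluent, detach the cells with a few minutes of trypsin, and quench with serum-containing medium. After washing and straining, I will sort live, single, GFP-positive cells. Then I will recount them, prepare the dilution series in cold PBS and inject equal volumes promptly, including a buffer-only control. The interval between luciferin and imaging must be the same for every animal. One morning slot on the sorter should cover it.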